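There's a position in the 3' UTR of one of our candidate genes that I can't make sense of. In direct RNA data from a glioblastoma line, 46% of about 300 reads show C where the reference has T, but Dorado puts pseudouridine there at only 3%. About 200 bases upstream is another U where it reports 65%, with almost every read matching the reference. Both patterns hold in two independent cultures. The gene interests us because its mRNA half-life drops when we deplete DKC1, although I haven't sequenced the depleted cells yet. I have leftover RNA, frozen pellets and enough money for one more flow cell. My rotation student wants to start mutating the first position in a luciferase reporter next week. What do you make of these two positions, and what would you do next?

My bet is that the first position is a heterozygous T/C variant and the upstream one is the better pseudouridine candidate, so I'd hold off on the reporter. Reading pseudouridine as C was typical of RNA002, but RNA004 often reads even fully modified sites as U, so the upstream site's clean basecalls don't count against it. This may not hold in every sequence context, so check both positions. Don't count the C reads as modified, since they can reflect a variant or mismapping, though Dorado only scores reads called as U, so that 3% doesn't exclude modification. The 65% also needs confirming, because a sequence-dependent false positive would reproduce across cultures.

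1. Have your student Sanger sequence both positions in genomic DNA from the pellets and in cDNA. A mixed T/C peak in both means a variant. Pure T in both points to modification or nanopore error, while C only in cDNA suggests editing.
2. Test the remaining candidates by BID-style bisulfite treatment and amplicon sequencing of your leftover RNA, looking for deletions. Include untreated RNA and an unmodified in vitro transcript of the UTR.
3. Spend the flow cell on DKC1-depleted cells, using the same kit and models as before. Spike in a little of that transcript, with a distinguishing tag, and subtract its false-call rate at each position from Dorado's percentage. If you only care about this gene, replicated amplicon assays are better value.

Mutate whichever site is confirmed and falls with depletion, then test both reporters with and without DKC1. If neither responds, the half-life change may be indirect, since DKC1 loss also disrupts ribosome biogenesis.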